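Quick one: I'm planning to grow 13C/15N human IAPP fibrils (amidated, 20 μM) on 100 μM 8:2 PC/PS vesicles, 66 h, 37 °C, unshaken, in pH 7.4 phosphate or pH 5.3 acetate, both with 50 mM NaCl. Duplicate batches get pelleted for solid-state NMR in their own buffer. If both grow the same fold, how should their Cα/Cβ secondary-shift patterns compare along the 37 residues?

I think of Cα and Cβ secondary shifts mainly as reporters of backbone torsion angles, so the same fold should give the same pattern. My one hesitation is that each sample is measured in its own buffer, where protonation could move peaks without any change of fold.

So what can titrate between pH 7.4 and 5.3? Human IAPP has no aspartate or glutamate, and amidation removes the terminal carboxylate. The Lys1 and Arg11 side chains stay charged, and Tyr37 stays neutral. That leaves His18 and, partly, the N-terminal amine. Protonating histidine can move its own Cα and Cβ by roughly 1 to 2 ppm, although burial in a fibril may suppress its titration. Neighbouring residues should move much less. The PS remains largely anionic, and exchanging phosphate for acetate should barely affect these carbons.

To mimic a different fold, I would need changes of around a ppm or more across several stretches of sequence. Two titrating sites, one in a terminus that is often too disordered to see, are very unlikely to produce that.

I therefore expect nearly superimposable patterns, agreeing within roughly a few tenths of a ppm at most assigned residues. The same strands should show negative Cα and positive Cβ secondary shifts, with breaks in the same places, and the disulfide-looped N-terminus should be weak, absent or non-β in both. I would allow a local difference at His18 and its immediate contacts, and at residues 1 and 2 if visible, without calling it a different fold.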